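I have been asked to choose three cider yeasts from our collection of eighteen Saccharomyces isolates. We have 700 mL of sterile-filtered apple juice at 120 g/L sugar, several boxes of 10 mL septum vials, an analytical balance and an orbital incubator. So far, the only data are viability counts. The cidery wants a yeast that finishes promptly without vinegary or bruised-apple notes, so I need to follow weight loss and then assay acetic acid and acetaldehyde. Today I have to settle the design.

My habit would be to stretch the juice with 3 mL fills and shake them for uniformity. In needle-vented vials this small, however, shaking pushes replicates apart, probably by bringing in oxygen. With grape must, a shaken 5 mL fill usually loses some acetic acid, whereas a shaken 3 mL fill accumulates far more acetic acid and acetaldehyde than wine contains. Those are the very faults I am screening for. The balance would give me false comfort, since average CO2 curves can still match those of larger shaken vessels.

I will therefore start from 5 mL left still, the most repeatable of these options.

1. I will inoculate each 5 mL with 2 × 10⁶ viable cells/mL, cap tightly, insert a 26G needle and incubate at 24 °C with the motor off.
2. I will weigh two or three times daily, divide mass loss by juice volume and smooth with loess, span 0.45.
3. Theoretical CO2 is 0.482 × initial sugar, or 57.8 g/L here. Lag is the time to release 2 g/L. I will report times to 35%, 50% and 80% of the theoretical total, each minus lag.
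4. I will compare end products only once residual sugar is below 1.5 g/L.

This advice comes from wine work, and even there labs report mixed results, so a pilot comes first. I will run four isolates in six replicates, both still and shaken at 5 mL. For each trait, I will calculate the coefficient of variation (CV = 100 × standard deviation / mean) within each isolate and average across isolates. Then I will sum those averages separately for kinetics and metabolites and keep the condition with the lowest totals. The CV for total CO2 loss should be under about 3%.

As a rough reference, wine holds 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If every isolate runs high on both, I will suspect aeration.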